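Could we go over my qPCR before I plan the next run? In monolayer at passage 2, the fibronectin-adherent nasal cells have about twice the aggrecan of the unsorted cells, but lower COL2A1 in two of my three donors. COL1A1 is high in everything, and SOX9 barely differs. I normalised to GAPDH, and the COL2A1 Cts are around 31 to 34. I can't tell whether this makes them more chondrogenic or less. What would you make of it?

I wouldn't call them more or less chondrogenic yet, and they may be much the same. Fibronectin can catch about half of a septal digest, so the adherent pool overlaps heavily with unsorted cells and may make no more matrix. Results differ between labs, so test this in your own donors.

High COL1A1 and low COL2A1 are normal for P2 monolayers, and expression during expansion is a poor guide to what cells can make in 3D. Twofold aggrecan is only one cycle and needn't mean more GAG, particularly with SOX9 unchanged. COL2A1 can go either way after selection, Ct 31 to 34 is low enough to be noisy, and two donors out of three isn't a trend.

For the next run, I'd do this:

1. Make pellets of 200,000 to 250,000 adherent, unattached and unsorted cells for each donor, matching passage and population doublings as closely as possible. The unattached cells show whether panning separates anything.
2. Culture them for 21 days in serum-free chondrogenic medium with 10 ng/ml TGF-beta1 or TGF-beta3, including controls without it.
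3. Use GAG per DNA as the main readout, backed by Safranin O and collagen I and II staining, with three pellets per assay.
4. Repeat the panel at days 0, 7 and 21, adding COL10A1 for hypertrophy. Normalise to two validated references, such as RPLP0 and TBP, because GAPDH shifts with hypoxia in pellets.

Check melt curves and no-RT controls, and analyse delta Ct values paired by donor. Consistently more GAG and collagen II would favour the selected cells. If the populations match, unsorted cells will save you a step.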